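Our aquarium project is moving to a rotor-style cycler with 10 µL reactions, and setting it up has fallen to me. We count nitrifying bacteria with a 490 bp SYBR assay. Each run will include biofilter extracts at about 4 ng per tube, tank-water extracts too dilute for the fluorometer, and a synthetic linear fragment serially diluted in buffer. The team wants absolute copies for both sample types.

Changing the cycler leaves the chemistry as it was: a long product, with very unequal amounts of DNA between tubes. The synthetic standards and water extracts may amplify less efficiently than the biofilter DNA, inflating biofilter counts behind a respectable standard curve. Being linear does not protect the standard.

I'll add salmon sperm DNA to the common master mix at 0.05 ng/µL final, which is 0.5 ng per tube. Putting it in the standard diluent alone would miss the water extracts.

To compare tubes, I'll export unsubtracted fluorescence, estimate baselines in LinRegPCR, and regress log10 signal on cycle across four to six exponential cycles. Efficiency is 100 × (10^slope − 1) percent. All three template types should agree, somewhere within 70–110%.

This remedy rests on limited evidence and depends on the mix, so I'll try 0, 0.025, 0.05 and 0.1 ng/µL and keep the smallest amount that brings them together. I also need negative blanks, unchanged melts and a separate inhibition test before handing over the protocol.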